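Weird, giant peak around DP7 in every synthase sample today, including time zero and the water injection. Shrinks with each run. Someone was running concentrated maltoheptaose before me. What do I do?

That's almost certainly maltoheptaose carryover, since it appears in water and fades with each run.

Pause the queue, replace the needle wash and blank vial, and flush the needle, loop and injection valve thoroughly with water. Run your column's recommended strong wash, re-equilibrate, then inject fresh water until the peak is negligible.

If it lingers, run the gradient without injecting. A clean trace points to the injector, so clean or replace the needle seat and rotor seal. A peak points to the column or tubing, so wash longer and try a new guard.

Rerun today's samples from fresh aliquots, because the needle may have contaminated pierced vials. Blank subtraction won't work with a changing background, and the tail may also distort DP8.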